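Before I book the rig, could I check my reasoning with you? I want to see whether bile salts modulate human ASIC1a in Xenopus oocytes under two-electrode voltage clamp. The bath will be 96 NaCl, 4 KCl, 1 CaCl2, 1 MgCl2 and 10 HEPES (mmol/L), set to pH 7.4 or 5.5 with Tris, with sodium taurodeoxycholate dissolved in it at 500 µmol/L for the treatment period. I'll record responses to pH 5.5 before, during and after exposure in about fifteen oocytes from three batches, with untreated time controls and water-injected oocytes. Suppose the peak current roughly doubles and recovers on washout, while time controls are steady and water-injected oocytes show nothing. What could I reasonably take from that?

My eye goes first to the buffer. HEPES has a pKa near 7.5 and holds pH 5.5 poorly, so could adding the bile salt change the stimulus? Taurodeoxycholate is the salt of a strong sulfonic acid and should barely move the pH. More importantly, ASIC1a is half-activated around pH 6.5 and close to saturation at 5.5. To explain a doubling, the control solution would have to sit about a full unit too high while the treated one did not. That is unlikely, although I would check the final pH of both, and MES would hold the acidic solutions better.

Next I wonder about detergent leak or calcium binding. Leak should also appear in water-injected oocytes given the bile salt. At 500 µmol/L, below the usual micellar range, taurodeoxycholate should bind too little of the 1 mmol/L calcium to double the current. Recovery on washout and steady time controls also argue against damage or drift.

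I would conclude that 500 µmol/L taurodeoxycholate reversibly potentiates human ASIC1a peak current at pH 5.5 about twofold in oocytes. That leaves open whether it binds the channel or acts through the membrane, and whether other bile salts do the same. I'd book the rig.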